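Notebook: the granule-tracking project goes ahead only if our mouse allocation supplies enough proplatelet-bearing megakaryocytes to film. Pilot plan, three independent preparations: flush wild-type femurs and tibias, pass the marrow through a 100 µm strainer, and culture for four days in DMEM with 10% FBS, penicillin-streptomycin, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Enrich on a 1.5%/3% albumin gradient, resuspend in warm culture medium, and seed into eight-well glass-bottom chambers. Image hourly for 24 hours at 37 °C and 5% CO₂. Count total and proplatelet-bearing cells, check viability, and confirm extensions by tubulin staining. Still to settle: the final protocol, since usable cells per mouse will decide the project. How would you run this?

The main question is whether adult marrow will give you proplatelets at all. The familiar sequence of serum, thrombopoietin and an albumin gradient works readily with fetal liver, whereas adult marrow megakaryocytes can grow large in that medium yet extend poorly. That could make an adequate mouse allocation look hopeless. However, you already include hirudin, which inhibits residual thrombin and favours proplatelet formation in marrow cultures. That deals with thrombin, but is the growth medium otherwise the best place for a mature cell to extend? For four days you want cells to keep cycling and become polyploid. After the gradient you want them to do something quite different, yet you return them to the same serum growth factors. Removing serum might help, or it might simply stress fragile cells, and principles alone do not settle which.

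What a small amount of experimental work on mouse megakaryocytes suggests is that switching to serum-free medium immediately after enrichment raises the share forming proplatelets over the next day, even in marrow cells without hirudin. Proplatelets form almost entirely in G1, and starvation appears to hold cells there. Not every laboratory sees the benefit, so you should measure it in your own cultures. Still, a pilot run only in serum could understate what each mouse can supply.

Mature the cells in serum as planned, because arresting them early could limit their ploidy. Then wash each of the three enriched preparations without serum and immediately seed half in warm serum-free DMEM and half in complete medium, holding thrombopoietin and hirudin constant. Keep your viability and tubulin checks, and decide the project on the absolute number of usable cells per mouse in the better medium.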